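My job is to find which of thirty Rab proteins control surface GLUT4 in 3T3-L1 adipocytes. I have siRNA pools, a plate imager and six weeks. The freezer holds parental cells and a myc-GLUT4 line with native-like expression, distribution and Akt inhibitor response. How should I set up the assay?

The tagged line is tempting, but I would be trusting a proxy for something it was never checked on. Agreement under one sort of disturbance doesn't guarantee agreement under another. This line was tested with a drug, and I will be removing proteins. If it underreacts, I'll discard Rabs that matter.

Such reporters can look entirely normal and still miss most knockdown effects on endogenous GLUT4, for unknown reasons. I'll therefore aim to stain native surface GLUT4 in parental cells, live and cold, with LM048.

Should I need the reporter, it must first face about ten knockdowns, including Rab10, Stx16 and Trarg1, beside equally depleted parental cells. I'll co-stain transferrin receptor and plot one line's responses against the other's. Slopes near one, with only replicate scatter, would pass it. A flat slope for GLUT4 alone would fail it. Any important negative Rab gets retested without the reporter.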